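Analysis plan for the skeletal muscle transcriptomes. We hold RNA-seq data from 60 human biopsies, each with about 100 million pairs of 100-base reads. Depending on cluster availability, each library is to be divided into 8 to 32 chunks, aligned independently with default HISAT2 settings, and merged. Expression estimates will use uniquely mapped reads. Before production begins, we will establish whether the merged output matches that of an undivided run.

The customary validation is to confirm that overall alignment rates agree, but that rate cannot show reads moving between the multimapped and unique categories. HISAT2 reuses junctions from earlier reads, and these seem to supply additional placements more often than they settle ties. A chunk discovers fewer junctions and therefore labels some ambiguous reads unique. Our validation will concentrate on that movement.

1. We will record the number of independent HISAT2 processes per library, including those that share a node.
2. We will replace allocation by availability with one fixed chunk count for all biopsies, favoring a few multithreaded processes, such as one per socket.
3. One representative library will be aligned unsplit, in 8 chunks and in 32 chunks, with the same version, index and options. Both extremes are needed because the shift grows much more slowly than the process count.
4. Our main endpoints will be unique reads (mapped records tagged NH:i:1) and secondary alignments (flag 256). Each change will be expressed as 100 × (merged − unsplit) / unsplit. We will also check whether lost multimapped reads account for the unique gain.
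5. Reads unique in both runs will be matched by name and mate. We will count those with a different chromosome or position and compare mismatch rates.
6. We anticipate roughly a tenth fewer secondary alignments, 1–2% more unique reads, and an alignment rate within about a tenth of a percentage point. Under 1% of unique reads should move, and mismatches may rise slightly. Reversed or much larger shifts will be investigated before production.

These expectations have a narrow evidence base, and the mechanism is inferred. Depth, read length and annotation may alter them, so we will report our own values. A higher unique count will not be presented as improved accuracy, because the true origins of the reads are unknown.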